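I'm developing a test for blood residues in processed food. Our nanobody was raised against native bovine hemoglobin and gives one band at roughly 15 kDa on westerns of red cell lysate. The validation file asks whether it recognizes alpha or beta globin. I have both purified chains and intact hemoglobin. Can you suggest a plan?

What stands out is that alpha and beta globin are binding partners of nearly equal size. Where they overlap on a membrane, they might rebuild a folded surface once SDS washes away. Your band therefore leaves open whether either chain is sufficient. This behavior is known from one nanobody against the histone H2A–H2B dimer, so for globins it is only a possibility to test.

1. Run lysate, alpha, beta, an equimolar mixture and intact hemoglobin. Start around 0.5–1 µg per chain, matched across the purified samples.
2. Retain your current gel and transfer, since resolving the chains could erase the signal. Check Ponceau staining and include a duplicate without nanobody, particularly as residual heme can react with peroxidase substrates.
3. If one chain reacts alone, it suffices. If only combined chains react, incubate strips of each chain with the other chain or buffer, then wash and probe. Signal should require the added chain.
4. Compare chains and hemoglobin by ELISA, including an irrelevant nanobody and conventional antibodies to verify coating.

If these agree, write "requires both chains" in the file. That does not prove it touches both.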